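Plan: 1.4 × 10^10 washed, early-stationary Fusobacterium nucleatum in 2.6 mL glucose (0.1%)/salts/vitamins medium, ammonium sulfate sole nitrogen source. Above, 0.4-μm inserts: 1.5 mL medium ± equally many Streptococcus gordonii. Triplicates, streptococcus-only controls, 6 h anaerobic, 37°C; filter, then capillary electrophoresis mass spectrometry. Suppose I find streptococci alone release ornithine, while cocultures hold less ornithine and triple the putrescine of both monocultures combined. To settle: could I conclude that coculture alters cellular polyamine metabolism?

I'll start with where the ornithine comes from. The cells are washed and the medium supplies no amino acids, so it must come from streptococcal reserves or synthesis. It can cross the 0.4 µm membrane while the bacteria stay apart. Below, F. nucleatum can take it up and decarboxylate it to putrescine, or divert some into other products. Putrescine can then remain inside, be converted further, or enter the medium. Filtration leaves the cells behind, so my final number is net extracellular accumulation.

Could I simply have more cells making it? I would need roughly three times the biomass averaged over the incubation. But I am starting with about 5 × 10^9 early-stationary fusobacteria per mL, with little glucose, none of their preferred amino acids, and only six hours. Streptococcal secretions might support slight growth, but nothing near that scale.

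Could coculture instead spill existing putrescine, perhaps through acid injury? This many cells could hold a measurable pool, so leakage might contribute. However, 0.1% glucose yields at most roughly 11 mM lactate, and separation prevents contact damage. Leakage also would not explain the loss of ornithine, which would need a second cause, whereas decarboxylation explains both changes through a known activity of F. nucleatum. Losses on the filter or ion suppression should be similar across these matched media, and are unlikely to push the two compounds in opposite directions.

So yes, I could reasonably conclude that coculture alters polyamine metabolism, in the sense of increased net putrescine production and release. The likeliest explanation is that F. nucleatum converts ornithine supplied by S. gordonii. Extra substrate alone could do that, so I would not claim enzyme induction or changed intracellular concentrations. Cell extracts would address those pools, and labelled ornithine would confirm the route.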